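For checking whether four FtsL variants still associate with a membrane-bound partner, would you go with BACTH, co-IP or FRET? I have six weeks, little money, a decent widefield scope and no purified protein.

I'd go with BACTH. It is cheap, needs no purified protein, works well for FtsL and other divisome proteins, and fits into six weeks with time for a repeat.

Fuse T18 and T25 to the cytoplasmic N terminus of FtsL using pUT18C and pKT25, and tag the partner on a cytoplasmic end too. Make both tag combinations for wild type, then put the four variants into whichever gives the cleaner signal. Clone in an ordinary lacIq strain with glucose to limit toxicity. Allow two weeks for cloning, two for assays and two for repeats and blots.

Cotransform BTH101 and spot several independent colonies per pair on LB with both antibiotics, 40 µg/ml X-gal and 0.5 mM IPTG. Read them after 24 to 48 hours at 30 °C, then measure beta-galactosidase in at least three cultures, because colour hides partial defects. Include the zipper positive control, empty vectors and an unrelated membrane protein, which is the more realistic background.

The most useful extra is to test each variant against a second known FtsL partner. Losing one interaction while keeping another argues for a specific defect, whereas losing both calls for a blot, as FtsL is easily degraded. Bear in mind that the host's own division proteins can bridge a pair, particularly with E. coli proteins, so a positive shows association without proving direct contact.

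Co-IP is the better choice if you already have functional tagged strains and antibodies, or need the answer at native levels in your own organism. It is also my fallback if the wild-type pair gives no signal by week three. Start with membranes solubilised in 1% DDM and an untagged control.

I'd skip FRET, since dim septal signals and bleed-through corrections could consume all six weeks. Your microscope is better spent checking whether GFP-tagged variants reach midcell and whether untagged ones rescue the filamentation caused by FtsL depletion, if you have such a strain. If a transmembrane variant has a phenotype but unchanged BACTH colour, also check that the partner still reaches midcell with no wild-type FtsL present, since full-length pairs can sometimes hide lost recruitment. Should the partner's transmembrane segment localise by itself, retesting BACTH with just that piece may expose the defect.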